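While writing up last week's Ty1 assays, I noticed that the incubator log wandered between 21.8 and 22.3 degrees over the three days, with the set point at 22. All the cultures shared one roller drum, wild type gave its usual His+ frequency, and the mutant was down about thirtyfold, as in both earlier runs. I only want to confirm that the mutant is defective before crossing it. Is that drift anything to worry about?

That drift is nothing to worry about, so go ahead with the cross. Ty1 transposition is temperature sensitive, but the substantial losses come with shifts of several degrees, toward 30°C and above. A range of 21.8 to 22.3°C is ordinary incubator cycling.

Your cultures shared a drum and therefore the same temperatures, and the wild type gave its usual frequency. A roughly thirtyfold reduction in three separate runs is ample confirmation that the mutant is defective. In the write-up, simply report that the cultures were grown at 22°C for three days.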